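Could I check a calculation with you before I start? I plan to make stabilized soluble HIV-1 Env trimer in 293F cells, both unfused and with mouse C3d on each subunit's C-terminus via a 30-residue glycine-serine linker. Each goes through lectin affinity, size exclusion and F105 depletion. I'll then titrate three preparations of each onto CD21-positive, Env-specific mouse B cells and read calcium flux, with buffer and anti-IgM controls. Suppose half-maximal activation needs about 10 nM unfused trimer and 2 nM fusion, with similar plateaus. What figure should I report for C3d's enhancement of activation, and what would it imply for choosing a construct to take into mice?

I picture the fusion trimer leaving the cell with three C3d domains trailing from its base. Could they strain it open, so that the B cell sees a different antigen? C3d folds independently, and 30 flexible residues give it ample room. The trimer then passes through size exclusion, which removes aggregates and dissociated subunits, and F105, which captures molecules exposing the open CD4-binding site. A folding penalty would therefore mostly cost yield. It could relax again while waiting for the assay, but stabilized trimers generally hold their shape in cold neutral buffer and through a few minutes at 37°C. To explain a fivefold shift, distortion would have to greatly improve receptor binding or create appreciable aggregates in all three preparations. I think that unlikely after this purification.

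Next I picture the B cell, dye-loaded and resting until antigen arrives. Within seconds to minutes, unfused trimer engages its antigen receptors. The fusion can also engage CD21, adding avidity and recruiting CD19, so less antigen is needed to trigger calcium release. The measurement catches exactly this early response. Could the similar plateaus hide a saturated readout? Possibly, but that would limit claims about maximal signalling, while the lower dose needed for the same response would remain real.

I would report an approximately fivefold increase in potency for calcium flux (10 nM divided by 2 nM), with no detected increase in maximal response, calculating molar trimer concentrations with each construct's own mass. That makes the fusion the sensible lead for mice, with unfused trimer as a comparator at equal molar Env dose. CD21 blockade would confirm the mechanism if you want to claim it. I would not predict fivefold higher titres, since those also depend on antigen persistence, T-cell help and germinal centre selection.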